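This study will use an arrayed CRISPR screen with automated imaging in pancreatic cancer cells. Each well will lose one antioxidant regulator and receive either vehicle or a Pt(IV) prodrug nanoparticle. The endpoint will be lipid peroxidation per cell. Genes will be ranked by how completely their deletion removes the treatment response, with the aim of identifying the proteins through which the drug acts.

Rank alone will not establish mechanism. In HepG2 cells, Nrf2 deletion can remove a Pt(IV) nanoparticle's response yet spare cisplatin's, probably by slowing activation, so our hits need checking. Because laboratories report differing results, each hit and its parental control will be retested with vehicle, prodrug and free cisplatin. Time courses will quantify cellular platinum and, by liquid chromatography–mass spectrometry, intact prodrug and released ligand. Normal glutathione will exempt no hit, as protein cysteines can drive reduction. Only hits persisting at comparable active-drug exposure will advance as candidate targets.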